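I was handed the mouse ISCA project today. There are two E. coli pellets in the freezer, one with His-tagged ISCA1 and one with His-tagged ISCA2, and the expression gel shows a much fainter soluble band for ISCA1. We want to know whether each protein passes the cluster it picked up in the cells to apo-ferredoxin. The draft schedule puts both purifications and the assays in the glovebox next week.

The assays must be anaerobic, but I should decide on each purification separately. ISCA2 can stay in the box. ISCA1 can fall out of solution there, although in air it can keep a nearly full [2Fe–2S] load that still transfers. Following the schedule could cost me my scarcer protein, so I'll start it in the cold room.

The evidence for that precipitation is thin and labs disagree, so I'll also take part of the ISCA1 pellet through the box with matching buffers.

What will decide it? Iron content alone won't, since oxygen can convert or relocate a cluster and leave it bound. I'll read the UV-visible spectra first, and a mismatch sends me back to anaerobic purification. Given matching spectra, I'll multiply moles of soluble monomer by the lower of iron and sulfide per monomer, halve that, and keep the more productive route.

Should only the cold-room sample survive, I need independent evidence of cluster type. Whole-cell Mössbauer on ⁵⁷Fe-labeled cultures, induced against uninduced, would show what it carries in E. coli, though not necessarily in mice.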